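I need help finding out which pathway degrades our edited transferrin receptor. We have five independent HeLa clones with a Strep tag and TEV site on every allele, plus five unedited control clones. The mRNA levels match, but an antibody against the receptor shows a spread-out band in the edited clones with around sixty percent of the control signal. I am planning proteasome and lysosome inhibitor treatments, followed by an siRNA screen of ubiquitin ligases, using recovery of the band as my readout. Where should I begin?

Begin by establishing that any receptor is missing. A small tag can spread a protein's band and lower its measured signal while abundance stays normal. That would also fit your matching mRNA levels, and it would leave your screen with no excess degradation to explain. Agreement among clones does not help, since they all carry the same tag.

First, choose a receptor antibody whose epitope remains after cleavage. Harvest all ten clones without SDS or heat. Leave out N-ethylmaleimide and iodoacetamide, which are common in ubiquitin work but inactivate TEV.

Next, find digestion conditions on spare lysate. Start at a 1:50 mass ratio of TEV to protein, at pH 8 with 1 mM DTT, for one hour at 30°C. Add enzyme or time until the receptor has no Strep signal and forms one band near the control position.

Then split each edited and control lysate in two. Give one half TEV and the other buffer, and incubate them side by side. Only then denature them and blot the four conditions together. Measure the entire receptor region, smear included, relative to loading. Make sure that protease has not altered the control signal.

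Finally, compute R = mean edited signal / mean control signal for the mock and cleaved sets separately, with confidence intervals across clones. Take the cleaved R as your abundance estimate, and check it by staining permeabilized cells for the native receptor.

If R returns to about one and staining agrees, drop the screen. If it stays low despite complete cleavage, the loss is probably real, so proceed to the inhibitors with cleaved lysates as your readout. Either outcome is plausible, because the evidence for this artifact rests on one protein and some tags do lower expression.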